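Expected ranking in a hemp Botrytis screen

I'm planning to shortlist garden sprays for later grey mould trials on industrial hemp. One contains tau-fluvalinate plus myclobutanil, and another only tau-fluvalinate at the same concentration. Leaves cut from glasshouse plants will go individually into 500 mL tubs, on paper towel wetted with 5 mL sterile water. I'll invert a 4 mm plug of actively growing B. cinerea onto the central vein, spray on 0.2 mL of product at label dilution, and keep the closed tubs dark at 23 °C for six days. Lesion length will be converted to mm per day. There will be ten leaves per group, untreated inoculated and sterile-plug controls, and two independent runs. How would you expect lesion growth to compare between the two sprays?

The deciding detail is that only one spray contains a fungicide. Tau-fluvalinate is a pyrethroid that acts on the sodium channels of insects and mites, and it should have little effect on Botrytis. Myclobutanil is a triazole that inhibits ergosterol synthesis and slows hyphal growth, so it can act against an inoculum that is already mycelium.

Spraying after inoculation does mean that the plug shelters the tissue directly beneath it, and I would consider whether that could hide the effect. However, the sheltered patch is only 4 mm across. Over six days, the lesion must spread into sprayed tissue, and myclobutanil penetrates the leaf, so the advancing hyphae will meet it. Infection may well establish under the plug, but measuring lesion length should still capture slower expansion. Solvents or surfactants could have a small effect in either product, though they are unlikely to reverse the order at label dilution.

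I would expect **slower lesion growth with tau-fluvalinate plus myclobutanil**, while tau-fluvalinate alone should be close to the untreated inoculated control. Sterile plugs should produce no spreading lesions. Partial suppression is more likely than complete protection, because myclobutanil is not among the strongest Botrytis fungicides and a growing plug in a humid tub is a severe challenge. Of these two, the combination is the likely candidate for your shortlist.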